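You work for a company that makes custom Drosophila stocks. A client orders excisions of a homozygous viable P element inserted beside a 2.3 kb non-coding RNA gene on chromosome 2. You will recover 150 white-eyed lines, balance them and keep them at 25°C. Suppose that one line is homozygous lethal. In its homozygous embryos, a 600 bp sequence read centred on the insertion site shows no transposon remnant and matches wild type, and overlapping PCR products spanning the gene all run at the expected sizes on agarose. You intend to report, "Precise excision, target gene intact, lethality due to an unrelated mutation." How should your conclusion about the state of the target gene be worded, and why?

It helps to separate what each test can see. Your sequence read checks individual bases, but only for about 300 bases on either side of the insertion site. Because the element sat beside a 2.3 kb gene, at least 2 kb of that gene remains unread. The PCR products cover the rest, but agarose only shows approximate length. A substitution, or the gain or loss of a few bases, would look normal.

Could the gene be damaged even though the insertion site is perfect? P elements often hop a short distance, and can leave again while transposase is present. A brief visit to the gene could leave a small footprint outside your read. Repair of the original break can also introduce errors in nearby DNA. These events are uncommon, but you have picked the one lethal line out of 150, which selects for uncommon events. Non-coding RNAs tolerate many small changes, although one in an essential fold or processing signal can destroy function.

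A large deletion could also hide if balancer DNA supplied the normal products. With correctly identified homozygous embryos, that explanation falls away, so it is reasonable to accept both the restored junction and the gene's overall structure.

An unrelated lethal remains the likeliest explanation, since the rest of chromosome 2 is a far larger target. However, none of your tests locates the lethality. Nor does the viability of the original stock show that the gene is dispensable, because an insertion beside a gene may leave it working.

Report: "The 600 bp spanning the insertion site matches wild type, consistent with precise excision. PCR detects no gross change in the target gene, but small mutations outside the sequenced region have not been excluded. The lethality is unmapped." A mutation elsewhere is probable, but calling the gene intact would claim more than you measured.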